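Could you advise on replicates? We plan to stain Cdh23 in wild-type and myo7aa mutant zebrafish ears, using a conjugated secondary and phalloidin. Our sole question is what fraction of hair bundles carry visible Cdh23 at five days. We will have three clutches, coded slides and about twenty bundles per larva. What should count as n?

Scoring bias would be the first concern, but your coded slides cover it. Comparing genotypes for an unevenly distributed protein can also mislead, because a pool too faint to see in controls cannot be seen to shrink. Conjugated secondaries miss cell-body Cdh23 even in wild type, and its loss in these mutants takes biotinylated secondary, avidin-biotin-peroxidase and tyramide to reveal.

That matters only when the faint pool enters the answer, however, and you are counting bundles, which your stain shows. Keep the conjugated secondary. Calculate one labelled fraction per larva, count larvae as n, and include clutch as a blocking factor. Stain both genotypes from each clutch together, and score them against the same threshold.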